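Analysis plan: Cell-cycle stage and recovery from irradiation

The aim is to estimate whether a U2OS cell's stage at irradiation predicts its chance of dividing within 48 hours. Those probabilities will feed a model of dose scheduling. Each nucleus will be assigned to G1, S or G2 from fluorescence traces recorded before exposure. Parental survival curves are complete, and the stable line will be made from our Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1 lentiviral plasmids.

The usual approach, transducing both plasmids intact and sorting on H1-Maroon1, risks a slow-growing U2OS line whose delays the model would attribute to radiation. We will therefore delete the fusion before packaging and assign stages from Geminin, Cdt1 and SLBP alone.

Geminin-low cells with the highest Cdt1 and SLBP will be excluded at sorting and classified separately before exposure. Many have already left the cycle, so counting them as G1 would exaggerate G1 sensitivity.

Because the histone effect is sparsely documented, we will check unirradiated reporter growth against parental growth before fitting.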